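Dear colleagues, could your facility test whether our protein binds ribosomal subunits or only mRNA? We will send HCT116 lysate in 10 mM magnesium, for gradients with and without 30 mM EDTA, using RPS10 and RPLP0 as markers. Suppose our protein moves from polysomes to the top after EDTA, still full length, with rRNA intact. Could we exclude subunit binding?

Degradation is the usual worry, but full-length protein and intact rRNA would answer it. What concerns us is that the attachment being tested must survive a disruptive treatment. Fragile contacts fail first, and afterwards seem never to have existed. The bacterial enzyme formate hydrogenlyase, purified without oxygen under some hydrogen, loses nearly all of one true subunit, possibly because hydrogen weakens its contact.

EDTA similarly reaches beyond its job, loosening the subunits themselves, so you could dismiss a real binder.

Even RPS10, a true ribosomal protein, appears to leave human small subunits entirely at this dose and stay at the top. RPLP0 partly leaves large subunits. We would therefore keep every fraction, locate the subunits in both gradients by 18S and 28S rRNA, and blot throughout. If your protein sits in light fractions lacking rRNA, report EDTA-sensitive association, with subunit binding unresolved.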